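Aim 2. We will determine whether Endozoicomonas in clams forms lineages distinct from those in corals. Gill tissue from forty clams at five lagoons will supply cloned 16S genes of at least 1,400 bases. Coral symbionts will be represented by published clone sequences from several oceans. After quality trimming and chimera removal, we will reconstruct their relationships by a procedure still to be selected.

Review. This aim compares two collections in which each record is a single draw from a multicopy gene. If the copies within an organism are dissimilar, collections can differ simply because they drew different copies. Neither clean reads nor strong branch support would expose that.

Here the collections are your clam library and other laboratories' coral records, and the organism is known to carry divergent 16S paralogs. An apparent clam lineage might be a copy type poorly represented in the coral set. Alternatively, a true clam lineage might be broken into pieces. The direction cannot be foreseen.

Please commit to classifying copy types before inferring the tree. Individual copies from complete genomes or cloned isolates should supply the diagnostic positions, namely differences within strains that recur across strains. Apply these to the published sequences as strictly as to your own, and exclude ambiguous cases. Budget for something like a third falling outside the leading type, report the loss for each host, and analyze types separately.

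The proposal should also allow for poor resolution, since two-thirds or so of splits can vary with method after filtering. Specify likelihood and parsimony with 1,000 bootstraps each, plus a converged Bayesian run. Define success as a clam clade that survives their strict consensus and includes animals from several lagoons.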